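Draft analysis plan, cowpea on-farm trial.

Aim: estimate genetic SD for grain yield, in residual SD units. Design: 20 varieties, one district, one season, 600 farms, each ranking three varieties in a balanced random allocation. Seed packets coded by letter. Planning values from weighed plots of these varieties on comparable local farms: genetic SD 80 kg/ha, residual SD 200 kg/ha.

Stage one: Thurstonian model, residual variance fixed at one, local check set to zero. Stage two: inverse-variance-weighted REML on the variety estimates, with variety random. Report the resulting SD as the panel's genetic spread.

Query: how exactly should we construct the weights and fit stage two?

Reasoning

Your planning values imply a genetic SD of 0.4 residual units, or a variance of 0.16. Each variety appears on 90 farms, so sparse comparisons are no concern, and coded packets with random allocation limit reputation and farm effects.

The obvious weights are the reciprocals of the squared standard errors, but the check then has zero error and infinite weight. It was measured no better than anything else. Its uncertainty has moved into the other nineteen estimates, which all share it, giving error correlations near 0.5.

Would simply dropping the check do? Allowing for information lost in ranking triples, I estimate a sampling variance near 0.02 per variety, and thus 0.04 per contrast. The intercept would absorb the shared half, yet diagonal weights would still make REML subtract the whole amount as independent noise. You would get roughly 0.14, or an SD of 0.37. I am confident of the direction, though the size is approximate. The bias is modest, but easily avoided.

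So take the nineteen contrasts, d, and their full stage-one covariance matrix, V. Make sure the scale is unit residual variance per variety performance, since unit variance per pairwise difference would shrink the SD by a factor of the square root of two. Treating all twenty varieties as the panel, model d as multivariate normal with mean zero and covariance V + g(I + J), where g is the genetic variance, I the identity and J a matrix of ones. The J term carries the check's own genetic effect. Differencing has already removed the overall mean, so maximizing this likelihood over nonnegative g is REML.

Use the inverse of that full covariance as your weight matrix, hold V fixed with no additional residual term, and report the square root of g with a profile likelihood interval.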